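A large compact-state signal from the protein EF-Tu need not mean that many molecules are naturally compact. Its shape is read from energy transfer between two attached dyes, and freezing and thawing can unpredictably add a signal resembling the compact form. The cause is unknown.

Likewise, mosquitoes fed blood made with heated plasma show no rise in transcripts from their resident bacterium Wolbachia. Unheated meals do produce one, so heating has disabled something that matters.

These cases share no known mechanism, but in each an effect of handling passes for biology.

**Worked case.**

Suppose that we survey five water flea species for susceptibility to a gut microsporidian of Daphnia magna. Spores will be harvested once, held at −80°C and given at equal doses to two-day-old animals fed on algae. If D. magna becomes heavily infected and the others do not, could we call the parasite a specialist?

The inoculum passes through the freezer before anyone measures it, and such treatment can change a subtle property while sparing an obvious one. Unlike the dye signal, infection is unlikely to be created by damage. The closer match is the blood meal: weakened spores could miss poor hosts and make the parasite seem specialized.

In the nematode parasite Nematocida ausubeli, limited evidence shows that −80°C storage can eliminate infection of a marginal host, which a permissive control cannot rule out. For water fleas this is only a suspicion. Expose all five species to spores straight after purification, never frozen, before calling any uninfected. Then store part of that preparation and repeat with identical doses and clones. If storage matters, the least susceptible host should show it first. Report any species infected only by fresh spores as weakly susceptible.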